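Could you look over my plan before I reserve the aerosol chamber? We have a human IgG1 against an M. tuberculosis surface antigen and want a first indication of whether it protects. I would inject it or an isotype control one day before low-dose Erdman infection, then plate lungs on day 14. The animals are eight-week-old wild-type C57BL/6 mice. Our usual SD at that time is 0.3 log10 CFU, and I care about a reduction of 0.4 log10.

Keep your day 14 harvest and start with about nine mice per group. That number comes from 16 × (0.3/0.4)², which gives roughly 80% power. A tenth animal in each group would provide a little margin.

The harvest date would need rethinking if your mice had human Fcγ receptors in place of their own. Such animals can have unusually low lung burdens at two weeks even when untreated, leaving less room to see protection, so I would then suggest three weeks and a second injection. Yours are wild-type C57BL/6, for which two weeks is a workable endpoint. You have no need to extend the experiment on that account.

Randomize the animals, expose both groups in the same chamber run, and have the plates counted by someone who cannot see the assignments. Confirm as usual that the isotype group lies well above the detection limit. Then compare mean log10 lung CFU and report the difference with its confidence interval, describing it as early protection in mice with their native receptors.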